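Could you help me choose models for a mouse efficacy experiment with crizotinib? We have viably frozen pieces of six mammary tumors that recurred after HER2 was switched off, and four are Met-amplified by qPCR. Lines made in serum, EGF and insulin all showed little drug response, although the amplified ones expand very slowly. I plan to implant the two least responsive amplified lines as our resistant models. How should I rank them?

Hold off on ranking, because your least responsive lines may simply be those that were not dividing. Amplified Met can still require its ligand, hepatocyte growth factor (HGF). Tumor stroma can provide it, while your supplements may not replace it. A line labeled resistant in the dish could therefore respond in a mouse. The most important change is to rederive with HGF present from the start.

1. Digest the frozen pieces and plate in DMEM with 10% serum, 1% glutamine stock, 1% penicillin/streptomycin, 10 ng/mL EGF and 5 µg/mL insulin. Leave out the transgene inducer.

2. Give most of each digest 250 ng/mL recombinant HGF immediately and at every feed. Maintain a smaller culture without it.

3. Measure Met copies by qPCR in tumors, early passages and your old lines, normalizing to a reference gene and normal tissue. A drop suggests amplicon loss or takeover by other cells.

4. Bank vials, then titrate HGF to the lowest dose that maintains growth and amplification. The starting dose is not an established optimum.

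5. Grow every line, including a non-amplified control, for three days in vehicle, HGF, 500 nM crizotinib, or HGF plus crizotinib. Calculate doublings as log2(final count/starting count), comparing drug with vehicle at equal HGF.

6. Confirm that HGF raises phospho-Met and crizotinib lowers it.

Lines that gain growth with HGF and lose it under drug are sensitive candidates. Resistant candidates must keep proliferating despite suppressed phospho-Met. Never assign resistance when the matched control stalled. Drug-sensitive growth without HGF suggests constitutive or autocrine signaling, and supplementing those lines may blunt their response.

Direct evidence for this requirement is limited, and results differ between labs. Derivation in HGF may also favor dependence, so check your paired cultures before committing animals.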